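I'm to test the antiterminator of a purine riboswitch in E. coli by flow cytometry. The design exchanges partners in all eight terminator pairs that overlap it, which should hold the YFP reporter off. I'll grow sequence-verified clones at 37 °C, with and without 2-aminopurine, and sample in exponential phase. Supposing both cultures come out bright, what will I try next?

A cloning error is the obvious thought, but sequencing will have excluded it.

What I won't have verified is the function I'm supposed to be sparing. One piece of a molecule can support two activities, and altering it may take out both. I remember that HIV integrase uses the same residues to bind RNA and the host protein INI1, so its supposedly RNA-specific mutants lose both partners.

My shared piece is the terminator's 5′ arm. If the exchanges spoil termination, cells will glow even with the antiterminator gone, and I might abandon a sound model. Keeping the pairing, GC content and U-tract doesn't protect me. In one such hairpin, damage begins at four flips from the loop end but seven from the other, without a known explanation.

So I'll go smaller: one flip, then two, then three and onward, separately from each end. Each terminator also goes into a reporter stripped of the aptamer and upstream antiterminator strand, beside a wild-type equivalent. I'll trust the smallest mutants that terminate normally there and hold the full switch off, and check that both series agree.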